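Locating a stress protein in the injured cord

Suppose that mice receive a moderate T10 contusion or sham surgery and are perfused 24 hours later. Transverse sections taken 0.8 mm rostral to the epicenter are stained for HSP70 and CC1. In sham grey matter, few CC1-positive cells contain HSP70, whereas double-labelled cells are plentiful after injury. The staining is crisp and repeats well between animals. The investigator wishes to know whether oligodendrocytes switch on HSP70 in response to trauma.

These two stains cannot settle the question, because injury can change which cells CC1 labels. Within a day of contusion, nearby grey matter neurons can become CC1-positive, so the HSP70 may be neuronal. Shams lack this labelling and therefore cannot validate the marker.

The essential remedy is independent identification. Stain HSP70 and CC1 together with SOX10 and NeuN, and accept as oligodendrocytes only those CC1-positive cells with SOX10-positive nuclei. A missing NeuN signal is insufficient, since injured neurons can stain weakly. A large cell body with a large, pale nucleus also suggests a neuron.

Next, calculate HSP70 positivity in each animal, separately for confirmed oligodendrocytes and neurons, at matched distances from the epicenter. Claim induction in oligodendrocytes only if the increase survives. Score white matter separately. CC1 remains usable there, although that result cannot identify cells in the grey matter.

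The neuronal labelling rests on limited, qualitative evidence, so measure CC1 and NeuN overlap in both groups. Without the added markers, report HSP70 in grey matter cells of unresolved identity that may be neurons.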